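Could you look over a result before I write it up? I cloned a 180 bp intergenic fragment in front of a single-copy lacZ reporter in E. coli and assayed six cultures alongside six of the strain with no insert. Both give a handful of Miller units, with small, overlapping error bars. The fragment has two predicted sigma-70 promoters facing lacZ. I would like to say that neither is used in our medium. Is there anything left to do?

Writing "neither is used" could dismiss a working promoter. Your insert may lower the background, for instance by reducing upstream read-through, while its own transcription brings the total back to the no-insert value. Extra cultures would only measure that coincidence more precisely.

Your zero should be the same 180 bp with its promoters disabled.

1. Check both strands for −10 elements, ideally using mapped start sites.
2. Give each candidate one substitution, either A to T at −11 or T to A at −7. Preserve the length, junctions and regulator sites.
3. Make both single mutants and the double. Only the double is your baseline, since silencing one promoter can relieve interference with the other.
4. Assay them alongside the intact and no-insert strains, in the same host and medium.
5. Subtract the double mutant's mean from the intact mean.

A reproducible drop shows activity, which you can check by in vitro transcription. If nothing drops, report no activity detected from those elements in that medium. For now, write "indistinguishable from the no-insert control; weak activity unresolved."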